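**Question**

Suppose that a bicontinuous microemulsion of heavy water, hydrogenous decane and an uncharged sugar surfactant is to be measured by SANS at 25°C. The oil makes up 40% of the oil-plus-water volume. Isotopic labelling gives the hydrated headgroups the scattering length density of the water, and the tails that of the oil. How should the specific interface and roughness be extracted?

**Model answer**

The obvious method assumes one diffuse step, and an assumed profile passes any omitted scattering on to its free parameters. Hydrogenous sugar headgroups probably cause this trouble by forming a third level between oil and water, which reduces the fitted roughness and enlarges the area.

That requires the headgroup layer to differ in contrast from both liquids. Here the heads are indistinguishable from water and the tails from oil, so neutrons see only two levels, and nothing is omitted.

Ordinary Porod analysis is therefore appropriate. Subtract the incoherent background and fit I = Kq⁻⁴exp(−q²t²) at high q to obtain K and the roughness t. Calculate Q = ∫q²I dq, and report S/V = πφ(1−φ)K/Q, with φ about 0.4.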